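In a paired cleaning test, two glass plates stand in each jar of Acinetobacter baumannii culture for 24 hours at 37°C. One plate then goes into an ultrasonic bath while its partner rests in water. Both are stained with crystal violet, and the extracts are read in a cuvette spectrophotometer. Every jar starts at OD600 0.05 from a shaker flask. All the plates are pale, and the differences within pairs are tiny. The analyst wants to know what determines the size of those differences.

Let untreated biofilm contribute signal M, and let cleaning remove a fraction f. Background cancels within each pair, leaving a difference of f × M. Pairing therefore cannot rescue a small M. Nor does fixing OD fix M, because starter history survives dilution, and shaken starters yield much less biofilm than static ones.

To raise M, leave the starter unshaken at 37°C for about 24 hours, mix, and dilute straight to 0.05. The increase is not well quantified, so compare blank-corrected untreated signals from three independent, same-age starters per condition.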